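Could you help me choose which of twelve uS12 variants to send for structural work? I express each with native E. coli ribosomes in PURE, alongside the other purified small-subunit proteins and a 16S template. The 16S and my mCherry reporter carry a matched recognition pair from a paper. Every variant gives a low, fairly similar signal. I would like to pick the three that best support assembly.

Postpone choosing, because native ribosomes could be producing that shared signal. Using them alone, divide your reporter's output by that of a normal Shine–Dalgarno (SD) version. This leak varies between laboratories, from undetectable to around 10%.

If it exceeds background, consider replacing the reporter's site with the standard strong SD's complement, complementing the anti-SD too, and adding bS1. Leak can drop to background, roughly 2%, improving discrimination, though you must verify that yourself. New subunits may still read ordinary messages harmlessly. Once native ribosomes ignore mCherry, rerun and rank your variants.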